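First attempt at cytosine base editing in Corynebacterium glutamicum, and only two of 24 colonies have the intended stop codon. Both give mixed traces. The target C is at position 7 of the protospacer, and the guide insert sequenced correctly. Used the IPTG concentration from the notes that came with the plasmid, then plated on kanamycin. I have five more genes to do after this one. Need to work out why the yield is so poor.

Most likely editing was too brief or too slow, since mixed traces suggest it was still happening after plating. I would consider these causes in order:

1. Induction may be insufficient. Grow an established transformant in liquid with kanamycin and IPTG at 30 °C for about 24 hours, then passage once more before plating. Compare 0.1, 0.5 and 1 mM IPTG.
2. The C may be poorly placed. Counting from the PAM-distal end, position 7 is within the usual APOBEC1 window of 4 to 8, but outside the best Target-AID positions, roughly 1 to 5. If you have Target-AID, redesign the guide first. APOBEC1 also disfavours a C preceded by G.
3. The editor may be toxic, selecting for broken plasmids. If induction sharply reduces colony counts, lower the IPTG and sequence plasmid from unedited survivors.

To distinguish these, Sanger sequence the bulk culture after each passage, ideally alongside a proven guide. Rising editing means you need more time, success with only the control implicates your guide, and failure of both implicates the editor.

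Meanwhile, restreak your two positives and sequence about eight colonies each, as you probably already have the mutant. Confirm again after curing the plasmid. For the other five genes, design two or three guides each, placing early stops in the best window.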